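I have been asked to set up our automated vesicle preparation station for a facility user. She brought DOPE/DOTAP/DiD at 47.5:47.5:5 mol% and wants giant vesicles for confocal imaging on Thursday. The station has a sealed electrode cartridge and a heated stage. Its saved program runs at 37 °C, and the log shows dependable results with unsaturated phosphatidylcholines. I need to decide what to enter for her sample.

My first thought is that 37 °C leaves all her chains melted. But that tells me nothing about whether the film consists of separable sheets. At one molecule in twenty, DiD is a building material, and carbocyanines push DOPE/DOTAP toward interbilayer junctions and inverted micellar structures as it warms. Merely switching off the heater won't do, since junctions can appear around 20 °C. Nor should I expect plasma or a harder drive to rescue a warm run.

So I need the cartridge at 2 to 4 °C for a three-hour swell. I'll put it on a chilled block, protect the contacts from condensation, and measure its temperature directly. I'll also remove any preheating stage, because those structures seem to persist once formed. Only then will I work upward from our DOPC amplitude.

The fix is empirical and I haven't tried it in this cartridge, so I'll run an ambient control with identical settings and compare what sinks in matched glucose. Her confocal session can stay at room temperature.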